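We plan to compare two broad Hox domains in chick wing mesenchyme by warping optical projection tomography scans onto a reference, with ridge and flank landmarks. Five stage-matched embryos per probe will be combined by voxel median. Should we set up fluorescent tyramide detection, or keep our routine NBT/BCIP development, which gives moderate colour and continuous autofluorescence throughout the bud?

One unusually strong specimen might seem likely to dominate, but the median resists such outliers. A subtler issue is that shared territory will be inferred from superimposed images. Wherever a method blurs adjoining compartments, material in one can be attributed to the next.

In limb mapping, this becomes serious when dark stain conceals a thin epithelium used for landmarks. Its signal then maps into the underlying mesenchyme, producing false overlap where one might have expected a gap. That requires lost anatomy at the landmark. Here the autofluorescence is continuous, so the ridge remains available to guide the fit, and the domains are broad. These are the conditions that suit chromogenic mapping.

Keep the routine NBT/BCIP development. Place the landmarks, fit a thin-plate spline to the anatomy, and check it against the reference as usual. Then apply that warp to the signal and compare the two median domains.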